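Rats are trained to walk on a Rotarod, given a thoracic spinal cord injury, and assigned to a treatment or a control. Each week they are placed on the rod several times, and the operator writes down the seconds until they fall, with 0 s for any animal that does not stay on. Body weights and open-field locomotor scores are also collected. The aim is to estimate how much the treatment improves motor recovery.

A latency arises in two stages: the rat tries or refuses, and only if it tries does ability set the time. Despite successful training, as many as a third to a half of injured rats may not try.

Suppose a fraction p refuse regardless of ability, and real latencies have mean m and standard deviation s. With refusals entered as zero, the mean is (1 − p)m and the mean square is (1 − p)(s² + m²). Subtracting the squared mean gives the variance, (1 − p)s² + p(1 − p)m². If both groups refuse equally, their difference shrinks by the fraction p, while the second variance term adds noise.

Deleting zeros also deletes the most impaired rats, overstating recovery. Since latency cannot distinguish the two kinds of zero, a separate observation must, under rules fixed beforehand.

1. Define an attempt as grasping with the forepaws and trying to stay on, which a thoracic lesion still allows.
2. Film each placement. Have a blinded operator record grasp and effort before latency.
3. Score attempts by their latency, giving 0 s to rats that try but cannot support themselves.
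4. If a rat does not grasp, lets go without effort or jumps, rest it and retry twice. Check for pain, illness and cage-lid grip. Code persistent non-attempts as refusal, with latency blank.
5. Log grasp, hindlimb stepping, outcome, retries, latency, weight and open-field score.
6. Average attempted trials per session, including inability zeros. Sessions without attempts are missing.
7. Report refusals by group and week. Because refusal may reflect impairment, reanalyze with refusals as zero and state whether the conclusion changes.

Have a second blinded rater check the videos, review zeros from rats that take weight-supported steps, and compare late declines with weight. Allow for refusal in sample size, and keep open-field scoring primary unless a pilot shows good participation. The grasp criterion is unvalidated and fails with impaired forelimbs, and this separation has not been shown to reveal a treatment effect.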